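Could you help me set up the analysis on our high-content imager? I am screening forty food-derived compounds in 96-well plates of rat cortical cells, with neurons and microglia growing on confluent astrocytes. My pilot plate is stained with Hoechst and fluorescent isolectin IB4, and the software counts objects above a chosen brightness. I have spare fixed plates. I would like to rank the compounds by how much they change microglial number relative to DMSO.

Stain the spare plates for Iba1 and have the software count nuclei inside Iba1-positive bodies. Rank compounds on that density relative to DMSO, keeping round, IB4-bright cells as a separate readout.

IB4 can leave ramified microglia as dim as the astrocytes, so lowering the cutoff just adds background. Your DMSO wells would probably be undercounted, and a compound that merely rounds cells up could become a hit.

Support for this is qualitative. Check double-stained DMSO wells by scoring IB4 first, then seeing how many Iba1-positive cells you missed.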